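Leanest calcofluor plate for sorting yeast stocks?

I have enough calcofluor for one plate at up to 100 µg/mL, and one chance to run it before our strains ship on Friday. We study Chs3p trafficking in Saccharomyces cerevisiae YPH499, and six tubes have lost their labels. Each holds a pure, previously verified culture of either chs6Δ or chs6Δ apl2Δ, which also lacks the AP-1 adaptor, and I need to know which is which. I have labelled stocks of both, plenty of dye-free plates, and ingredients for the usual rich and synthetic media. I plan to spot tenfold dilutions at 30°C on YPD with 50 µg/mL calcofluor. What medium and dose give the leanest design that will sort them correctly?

The sorting depends on where Chs3p ends up. Without Chs6p it stays inside the cell, the wall gets little chitin, and the cells resist calcofluor. Removing Apl2p as well lets Chs3p escape to the surface, restoring chitin and sensitivity. So I expect the single mutant to grow and the double to fail, and with pure, verified cultures I only need to distinguish two well-separated phenotypes.

The dye first has to stay available in the agar. Unbuffered synthetic medium is acidic enough to risk precipitating it, whereas ordinary YPD is a suitable medium for this test. I have no plasmid to select for, so synthetic medium buys me nothing. YPH499 carries ade2 and may turn pink on YPD, but both genotypes share that, and I am scoring growth.

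Could 50 µg/mL be too little? The double mutant's rescue need not be complete, so a dense spot might show some growth. The dilute spots should still expose its sensitivity at this usual dose. Going to 100 would use all my dye and might begin to slow the resistant strain, with no clear gain, while going lower would only narrow the separation.

Next come the cells themselves. A sparse or tired culture could look sensitive simply because few living cells reached the agar, and spotting the same dilutions on dye-free YPD settles that without costing any calcofluor. Occasional resistant suppressors would appear as isolated colonies in the heavy spots, unlike even growth down the series. Six unknowns and two labelled stocks make eight rows, which fit on one plate and put my references on exactly the same dye. Two to three days at 30°C should be enough to read them.

I'll keep YPD with 50 µg/mL calcofluor at 30°C, spotting tenfold dilutions of the six unknowns beside both labelled stocks and repeating them on dye-free YPD. Tubes that match the resistant reference are chs6Δ, and those that match the sensitive one are chs6Δ apl2Δ. I am confident this will sort them.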